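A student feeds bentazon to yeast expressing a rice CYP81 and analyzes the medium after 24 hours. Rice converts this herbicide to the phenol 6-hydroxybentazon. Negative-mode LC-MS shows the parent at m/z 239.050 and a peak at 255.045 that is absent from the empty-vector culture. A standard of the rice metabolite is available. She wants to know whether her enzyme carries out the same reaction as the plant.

The product measured equals the amount formed minus the amount consumed. When hydroxylation of an aryl methyl group creates a primary alcohol, a long culture can consume it all through the aldehyde to the acid. That route requires hydrogens on the carbon bearing the hydroxyl group. Here the product is a phenol, whose corresponding carbon has none, so the route is closed. The ordinary calculation therefore holds: 239.050 + 15.995 = 255.045. She should compare retention time and fragmentation with the standard and, if they match, report bentazon 6-hydroxylation.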